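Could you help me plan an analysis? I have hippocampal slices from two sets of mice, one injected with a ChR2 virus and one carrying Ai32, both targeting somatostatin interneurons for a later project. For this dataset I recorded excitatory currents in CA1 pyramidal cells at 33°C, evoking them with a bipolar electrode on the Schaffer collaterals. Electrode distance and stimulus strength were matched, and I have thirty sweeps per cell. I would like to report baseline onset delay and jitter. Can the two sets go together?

Yes, analyse them in the ordinary way and combine them after your usual cohort check.

The source of ChR2 affects timing when light is what fires the axons. In that case a reporter allele can bring them to threshold later than a virus does, presumably through lower expression. With strong flashes, you would expect a longer mean latency with similarly low jitter, and you would keep the latencies separate.

Your currents were evoked by an electrode. Opsin plays no part in starting those spikes, so there is no reason to predict a delay in the Ai32 animals or to correct for one.

Measure each sweep from the start of the stimulus artefact to the start of the current, using one onset criterion throughout. Calculate the mean and standard deviation for every cell, and inspect latency over successive sweeps for drift. Plot the cells by cohort, and if nothing stands out, report pooled values with confidence intervals. Should the cohorts differ, look at routine causes such as electrode placement, temperature or slice health after surgery.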